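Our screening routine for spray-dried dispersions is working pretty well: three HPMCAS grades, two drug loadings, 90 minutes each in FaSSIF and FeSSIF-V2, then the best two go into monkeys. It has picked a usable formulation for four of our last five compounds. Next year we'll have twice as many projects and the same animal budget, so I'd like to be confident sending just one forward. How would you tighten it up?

I'd add an acid-to-intestinal transfer step, then test the revised screen against your existing monkey data. Your record shows that the top two usually include a usable formulation, but you now need to know how often the first choice is good enough.

- Run 30 minutes at about pH 2, then add concentrated FaSSIF to reach pH 6.5 and follow for three hours. This exposes gastric release and late precipitation. Repeat from pH 5 for the finalists, since monkey gastric acidity varies.
- Match the dose-to-volume ratio to the monkey study, and test finalists in triplicate as the actual dosage form.
- If fed exposure matters, run finalists, especially HF, for five hours in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0. The usual 5.8 can hide poor release at the acidic end of a fed monkey's intestinal range. No supersaturation there, particularly with crystals in the residue, warns of lower, later exposure.
- Rank by dissolved AUC after centrifugation. Use membrane flux to separate close candidates, because micelles and colloids inflate apparent concentrations.
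- Exclude anything that crystallizes after two weeks open at 40 °C and 75% RH.

Remake the five previous pairs and rank them blind, paying most attention to the compound that failed. Five compounds are only a sanity check, so fix your decision rule beforehand. I'd send one forward when it leads beyond replicate scatter and holds up under both gastric conditions. For a tie, choose on stability and drug loading. If the tests disagree, use rats as a tiebreaker or keep a second monkey arm.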